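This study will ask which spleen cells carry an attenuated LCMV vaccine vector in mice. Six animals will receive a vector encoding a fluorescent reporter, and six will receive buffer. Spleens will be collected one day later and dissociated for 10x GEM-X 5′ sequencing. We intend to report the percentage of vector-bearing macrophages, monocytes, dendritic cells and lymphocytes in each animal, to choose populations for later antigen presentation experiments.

**Rationale.** The absence of a poly(A) tail on arenavirus RNA would seem to demand custom primers. Yet unmodified oligo-dT 5′ chemistry detects attenuated, replication-competent LCMV vectors in cultured, HLA-DR-enriched human blood cells, including about a third of monocytes a day after one infectious unit per cell. Tissue from dosed mice lies outside those conditions. We will therefore begin with the standard kit and check it against an independent readout, without assuming the same percentages.

**Samples.** Each spleen suspension will be divided between sequencing and reporter flow cytometry. Buffer-treated animals will serve as mocks. Because rare dendritic subsets will yield few cells, we will enrich antigen-presenting cells before dividing the suspension.

**Libraries.** We will use the supplied primer and aim for no fewer than 30,000 reads per cell.

**Alignment.** The reporter and the vector's four viral genes will be added to the mouse reference for all twelve animals. Without this step, captured viral reads would go uncounted and the kit would appear to have failed.

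**Scoring.** Detection of any vector gene will define a positive cell. For every animal and cell type, we will calculate positive cells divided by total cells.

**Background.** Mocks must be negative. Since they cannot expose free-floating viral RNA, we will also inspect empty droplets and lymphocytes from dosed animals. Appreciable background will prompt us to try a higher threshold.

**Check.** We will compare sequencing and flow fractions for each cell type, starting with the first animals processed. If sequencing gives far fewer positives, we will try greater depth, followed by custom primers, which might improve detection. If it gives far more, we will try raising the threshold.

**Interpretation.** RNA may reflect engulfed particles or abortive infection as well as productive infection, and negative cells may include missed infections. Once the two readouts broadly agree, we will retain the unmodified kit and rank populations by their fraction containing vector RNA.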